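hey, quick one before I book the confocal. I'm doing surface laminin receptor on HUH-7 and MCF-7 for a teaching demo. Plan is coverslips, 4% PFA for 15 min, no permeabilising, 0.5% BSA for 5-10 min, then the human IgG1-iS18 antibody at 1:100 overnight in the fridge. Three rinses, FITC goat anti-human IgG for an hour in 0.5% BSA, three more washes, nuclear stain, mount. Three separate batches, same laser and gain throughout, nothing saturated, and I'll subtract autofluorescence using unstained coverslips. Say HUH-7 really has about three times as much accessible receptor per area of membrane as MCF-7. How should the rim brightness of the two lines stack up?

My first thought is whether the FITC secondary could stick to the fixed cells by itself, since unstained coverslips wouldn't reveal that. PFA leaves some reactive groups, and the BSA block is brief. But BSA is also present with the secondary, the overnight incubation gives those groups time to be used up, and neither line is expected to carry much surface Fc receptor. An equal background would have to match the specific MCF-7 signal to pull threefold down to twofold. With a decent secondary and these washes, I'd expect much less. At a fifth of that signal, the ratio would still be about 2.7.

Next I wonder what else the PFA does. It can make some membranes leaky without detergent, and this receptor is also an abundant ribosomal protein, so an overnight primary could find an internal pool. That would matter if many cells leaked, but a 15-minute fixation generally leaves whole IgG with poor access to the interior. Damaged cells should show filled cytoplasm, which I can distinguish from a rim in a confocal section and exclude. I'd use methanol-free PFA and keep the coverslips wet.

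Finally, the mountant and laser affect FITC, which dims in acid and bleaches readily. With the same mildly alkaline antifade and similar exposure, those losses should scale both lines alike. The nuclear stain sits away from the rim, and the secondary's amplification should also be similar in both.

I'd expect HUH-7 rims to be roughly three times as bright as MCF-7 rims after subtraction, perhaps a little less because of residual background. I'd compare mean intensity along free cell edges at similar heights, since shared borders contain two membranes. A secondary-only coverslip for each line would make a useful teaching control, and I'd go ahead and book the confocal.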